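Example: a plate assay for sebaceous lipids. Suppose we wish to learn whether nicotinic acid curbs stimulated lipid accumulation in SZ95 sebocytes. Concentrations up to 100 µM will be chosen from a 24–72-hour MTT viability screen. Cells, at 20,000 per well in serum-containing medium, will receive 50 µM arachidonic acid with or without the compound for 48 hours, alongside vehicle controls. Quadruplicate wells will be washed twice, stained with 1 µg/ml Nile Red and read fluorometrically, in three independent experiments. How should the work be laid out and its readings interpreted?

Compare arachidonic acid plus nicotinic acid with arachidonic acid alone, and read a reproducible, dose-dependent fall in neutral-lipid fluorescence as reduced lipid accumulation.

Each plate should carry vehicle, arachidonic acid alone, nicotinic acid alone and the combinations, for example at 1, 10 and 100 µM, with solvent matched throughout. Include stained cell-free blanks, and fill the edge wells with buffer. Read neutral lipids at about 485 nm excitation and 565 nm emission. Subtract the blanks, average the quadruplicates, and analyse the three experiments as three replicates. Percentage inhibition is 100 times the fall from the stimulated value, divided by the difference between the stimulated and vehicle values.

Could cell death missed by MTT produce the same fall? The compound would have to remove or disable a substantial share of cells by 48 hours while leaving their MTT signal intact through 72 hours. Early apoptosis can escape MTT briefly, but damage on that scale should show within the screen. Nicotinic acid is also a well-tolerated vitamin, and 100 µM is well below the millimolar levels at which toxicity becomes plausible. Hidden death is therefore an unlikely explanation.

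Arachidonic acid should raise the signal clearly above vehicle. A return towards baseline with nicotinic acid means that it curbs this response, while an unchanged signal means no detectable effect up to 100 µM. The compound-only wells show whether basal lipid changes too.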